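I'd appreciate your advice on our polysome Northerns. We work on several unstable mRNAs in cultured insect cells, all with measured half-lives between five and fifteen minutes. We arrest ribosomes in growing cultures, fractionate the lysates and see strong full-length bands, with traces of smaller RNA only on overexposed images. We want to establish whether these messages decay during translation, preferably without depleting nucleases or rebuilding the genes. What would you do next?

I would briefly stop transcription, because continual synthesis keeps your blots dominated by intact RNA. For each message, apply 5 µg/mL actinomycin D for about one half-life, then add 100 µg/mL emetine on top for ten minutes and fractionate as usual.

Expect that interval to halve the full-length signal. The loss is worthwhile because molecules continue entering decay without replacement, making fragments proportionally more prominent, which longer exposures cannot do.

The timing is not widely validated. Include a shorter interval and emetine alone, and select whichever gives the greatest proportion of fragments while remaining easy to detect.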